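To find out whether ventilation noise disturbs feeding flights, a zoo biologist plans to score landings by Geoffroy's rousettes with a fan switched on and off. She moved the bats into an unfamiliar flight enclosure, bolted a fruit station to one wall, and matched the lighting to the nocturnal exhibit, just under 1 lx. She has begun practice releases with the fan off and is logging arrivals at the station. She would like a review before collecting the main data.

The most useful change is to let the bats learn the enclosure in good light before asking them to work at exhibit levels. In their relative, the Egyptian fruit bat, lighting that is adequate for a familiar route may be inadequate for learning it. Vision reaches farther than sonar and probably supplies the map. If the same holds here, landings could be rare with the fan both on and off, and she might wrongly conclude that noise makes no difference.

She should first bring the enclosure to roughly 28 lx and mark exactly where the station sits. The bats should fly freely until they feed from it, while fruit in inaccessible containers elsewhere keeps smell from giving its position away. Still in the light, she should release them from changing locations and allow three minutes of rest after each landing. An animal completes this stage by arriving on at least 80% of releases on two days in a row.

Next she should return to exhibit lighting, with the station, fan and furnishings in the same places, and train until that animal meets the same requirement. Extra circling is to be expected, so any eventual landing within the trial counts, and first-approach landings go in their own column. For a bat that stops improving, additional lit sessions or a gradual fade are reasonable but untested options. Fan trials start only after the second pass.

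These arrivals may depend heavily on memory. To check, she can shift the station about 15 cm on no more than one mid-session trial a day and watch for flights toward its former position.

The advice rests on sparse evidence from a different species. Plotting each bat's daily success through both stages will show whether her animals learn in the light and keep the skill after dimming.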